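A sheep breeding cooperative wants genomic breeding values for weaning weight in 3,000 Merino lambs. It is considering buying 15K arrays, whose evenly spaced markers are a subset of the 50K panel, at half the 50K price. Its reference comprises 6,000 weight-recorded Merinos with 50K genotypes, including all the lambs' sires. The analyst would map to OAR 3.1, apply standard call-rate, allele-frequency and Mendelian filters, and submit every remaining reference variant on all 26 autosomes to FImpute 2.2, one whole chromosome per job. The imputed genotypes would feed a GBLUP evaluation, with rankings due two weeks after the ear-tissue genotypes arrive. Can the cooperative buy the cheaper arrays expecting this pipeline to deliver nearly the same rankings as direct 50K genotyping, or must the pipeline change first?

The cheaper array observes about 30% of the 50K markers, so the issue is whether those identify the haplotypes carrying the rest. Merinos are diverse, with short-range linkage disequilibrium, and 15,000 markers over roughly 2.5 Gb leave gaps near 170 kb. That would be thin for prediction from neighboring markers alone, but FImpute matches long shared segments. Every sire is genotyped, and a transmitted chromosome typically carries about one crossover among hundreds of observed markers, so the paternal half should be recovered almost completely.

The maternal half is less secure because the dams may be ungenotyped. However, the reference holds 12,000 haplotypes, and even segments shared through an ancestor twenty generations back average about 2.5 cM, or some fifteen array markers at a typical 1 cM per Mb. With the paternal half essentially known, the uncertain share is half of 70%, or 35% of genotypic variance. For the correlation with direct 50K breeding values to fall below 0.95, about 10% of total variance would have to be lost, which means missing more than a quarter of the variance at untyped maternal alleles. That would be poor performance for a large reference of the same breed. This approximation ignores variation among lambs, so those from poorly represented dam lines could move more. It also ignores that errors concentrate in rare alleles, which contribute little to standard GBLUP relationships.

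Whole-chromosome jobs could fail if they were too large, but chromosome 1, at about 11% of the genome, carries only some 5,500 markers. Across 9,000 animals that is about 50 million genotypes, a routine load for FImpute. Run one after another, the 26 jobs would have to average over six hours each to consume even one of the two weeks, whereas minutes to an hour is a reasonable expectation. Splitting chromosomes would only interrupt useful long haplotypes. Panel merging is also straightforward, since the markers are nested and share one assembly, while the Mendelian checks should expose wrong sires or gross allele coding mismatches.

The cooperative can buy the 15K arrays and keep the pipeline unchanged. Confidence is high that it will deliver nearly the same rankings on time, with modest reshuffling among closely ranked lambs.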